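Skeleton-forming genes in sea urchin embryos can be misread as independent of β-catenin, since they turn on even when its synthesis is stopped soon after fertilization. In fact, the first minutes of production supply enough, and an earlier block silences them. An outcome that is already assured says little about what contributes to it.

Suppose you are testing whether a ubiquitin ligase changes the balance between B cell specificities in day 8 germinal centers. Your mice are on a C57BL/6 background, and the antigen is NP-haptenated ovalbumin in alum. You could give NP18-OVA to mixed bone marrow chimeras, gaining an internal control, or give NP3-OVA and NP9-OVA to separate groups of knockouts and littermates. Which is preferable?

Match the parts:

- **More input than needed:** early β-catenin corresponds to the avidity of eighteen haptens.
- **An assured outcome:** gene activation corresponds to NP dominance.
- **The false inference:** "β-catenin is unnecessary" corresponds to "the ligase doesn't affect competition."

The resemblance is one of logic, so the remedies differ. The embryo's surplus is removed by timing, and the mouse's by antigen design.

Choose the second plan. With about 17 or more NP per OVA, rivals are so scarce that a competition phenotype can be lost, and a chimera's internal control is unlikely to rescue it. Chimeras also ask whether mutant cells beat wild-type cells, which is a separate question.

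First verify in wild-type mice that your NP3 batch favors OVA and your NP9 batch favors NP, with both populations clear. Stain with NP-PE and OVA tetramer, then divide the normally dominant frequency by the other for each mouse. If the ligase holds dominance in check, knockouts should shift toward OVA with NP3 and toward NP with NP9.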